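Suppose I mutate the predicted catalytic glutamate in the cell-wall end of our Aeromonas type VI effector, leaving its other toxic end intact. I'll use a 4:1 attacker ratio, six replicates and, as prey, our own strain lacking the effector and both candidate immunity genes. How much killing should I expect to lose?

You're measuring one component's contribution by subtracting it, against a single target. Subtraction shows nothing if that target never responded to the component, and deleting its known protection doesn't ensure that it will.

So you might lose no killing at all, and conclude that a good enzyme is inert and its immunity gene superfluous. One Aeromonas effector has a cell-wall end that spares kin, though why, and how commonly this happens, are unknown.

A domain can be functional and delivered yet harmless to its own species without immunity. Add E. coli as prey, provided periplasmic expression of the domain is toxic to it. Use an attacker cleared of its native antibacterial effectors but still secreting Hcp. Deliver each end separately into both species, carrying neither, either or both immunity genes. Then test your mutation in the cell-wall truncation, against whichever prey the unmutated version kills.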